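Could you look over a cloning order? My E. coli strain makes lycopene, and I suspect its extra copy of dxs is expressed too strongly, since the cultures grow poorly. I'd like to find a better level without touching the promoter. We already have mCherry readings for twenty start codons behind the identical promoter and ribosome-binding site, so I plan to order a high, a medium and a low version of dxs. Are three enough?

Picking three codons from reporter readings assumes that their strengths carry over, but on dxs they may differ severalfold or reverse order, despite identical upstream DNA. Even canonical starts can do this. Order a primer with N at all three positions of the dxs start instead, and sequence the pool to check its balance. Screen about 100 colonies for lycopene and biomass against the parent, which gives a 99% chance of a hit if any three codons would serve. Sequence, rebuild and retest the best, however poorly their codons performed in mCherry.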